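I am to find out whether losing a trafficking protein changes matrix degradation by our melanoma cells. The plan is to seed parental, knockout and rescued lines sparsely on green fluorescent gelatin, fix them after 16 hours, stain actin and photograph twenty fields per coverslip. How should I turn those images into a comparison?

One number per cell would be easiest, but it could contain two activities, since trafficking can affect both what a cell does on contact and what it releases. When one contribution changes sharply and another less, their sum understates the sharp change. Plants given extra copies of their thiamin genes can even show normal transcript totals, probably because the native copies are turned down.

My contributions are the spots under cells and those between them. I needn't expect cancellation, but pooling would mute whichever responds more, and looking only under cells would miss the second entirely.

Distant spots can change much more than underlying ones, probably through protease shed in vesicles. So I'll make a filled actin mask and count blind on each side of it. I'll report the percentage of degrading cells, underlying spots per degrading cell, and outside spots per cell-free area, matching density across three independent experiments. Since distant spots could be footprints, I'll also track live cells on the same gelatin every 10 minutes for 16 hours.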